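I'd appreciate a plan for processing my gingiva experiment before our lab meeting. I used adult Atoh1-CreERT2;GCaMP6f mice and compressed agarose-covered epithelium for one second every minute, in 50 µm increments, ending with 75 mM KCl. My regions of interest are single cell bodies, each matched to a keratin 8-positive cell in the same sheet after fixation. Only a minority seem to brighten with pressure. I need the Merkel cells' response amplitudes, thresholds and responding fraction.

Each of your regions is matched to a keratin 8-positive cell, which establishes that you are measuring Merkel cells. Atoh1-CreERT2 causes trouble in the adult mouth when fluorescence alone is used as identification, since it can label many other epithelial cells that also react to pressure. Your cells have been identified independently, so proceed with the ordinary analysis.

1. Align the frames of each movie, and check that every outline stays on its cell throughout the push.
2. Drop any frames in which compression moves the cell out of focus.
3. Extract the mean intensity within each outline and subtract background to obtain F.
4. Average F just before each stimulus to obtain F0, and convert the trace to (F − F0)/F0.
5. Remove cells whose signal rises with compression and never comes back down, as they may be damaged.
6. Use the final KCl application to identify living cells. Almost all should brighten, and widespread failure would suggest an unhealthy preparation.
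7. Choose one cutoff above baseline noise and apply it to every trace. A cell's threshold is the first displacement at which it crosses that cutoff, and its amplitude at each step is its peak normalized change.
8. Calculate the responding fraction as the number of viable cells that respond to pressure divided by all viable cells retained.
9. Summarize the results by mouse, giving cell counts, the displacement range and the agarose thickness. State that the fraction refers to the Merkel cells that expressed the indicator.

It is normal for only a minority of healthy Merkel cells to respond in this kind of preparation, so your first impression is no cause for concern. You can present these as gingival Merkel cell responses using the recordings you already have.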